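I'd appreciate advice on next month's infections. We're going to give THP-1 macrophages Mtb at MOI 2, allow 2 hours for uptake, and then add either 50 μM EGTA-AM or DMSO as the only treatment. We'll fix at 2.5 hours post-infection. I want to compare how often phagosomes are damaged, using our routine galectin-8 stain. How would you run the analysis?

Your routine stain suits this experiment. The chelator that causes trouble is BAPTA-AM: at 50 μM, it leaves Mtb phagosomes in human macrophages without galectin-8 despite ongoing damage. You're using 50 μM EGTA-AM, which is slower. Both the brief local Ca²⁺ signal and galectin-8 recruitment survive that treatment in your cell type.

Match the DMSO concentration between groups, stain the coverslips as one batch, and keep the microscope settings constant. Include ΔRD1-infected cells if you have the strain, as they provide a useful low-damage baseline.

Hide the treatment labels before scoring. For each coverslip, count the intracellular Mtb compartments and calculate the proportion decorated with galectin-8. Average the coverslips within each independent infection, then compare EGTA-AM with its matched DMSO control across infections.

You have no reason to move the readout to galectin-3, which is ordinarily the less sensitive marker. Go ahead with galectin-8 in both groups, and report that proportion as your measure of phagosome damage.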